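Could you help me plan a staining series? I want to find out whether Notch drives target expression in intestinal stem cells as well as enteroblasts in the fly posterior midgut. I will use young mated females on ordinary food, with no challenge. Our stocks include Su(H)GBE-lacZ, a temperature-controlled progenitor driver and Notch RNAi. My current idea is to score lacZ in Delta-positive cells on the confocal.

Get an E(spl)mβ-lacZ stock first. Your present reporter misses the weak Notch-dependent expression in stem cells, so it would give you a misleading negative.

Stain the new line with anti-β-galactosidase (Cappel, 1:6,000) and anti-Delta (DSHB, 1:300). Enteroblasts will be strong and stem cells much fainter, so let Delta decide which are stem cells. Image guts lacking the reporter without changing any settings. Include stem cells away from bright neighbours to rule out spillover.

Next, combine the reporter with your driver and Notch RNAi. Cross at 18°C, then move adults aged 3 to 5 days to 29°C for 7 days, alongside controls without RNAi. This is the test that ties the faint stain to Notch. Expect stem-cell-like tumours, and bear in mind that their cells differ from normal stem cells in state and surroundings.

Score qualitatively, since brightness need not track the strength or timing of signalling. If the signal survives effective knockdown, do not attribute it to Notch. If it disappears, conclude that the stem cells show Notch-dependent expression.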